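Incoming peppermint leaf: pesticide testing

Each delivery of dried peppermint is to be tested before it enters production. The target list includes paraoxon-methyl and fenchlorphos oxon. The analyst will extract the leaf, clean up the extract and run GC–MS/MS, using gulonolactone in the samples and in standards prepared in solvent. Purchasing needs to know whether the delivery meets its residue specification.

Solvent calibration assumes equal response in extract and solvent, and a shared protectant does not ensure this. These oxons lose about half their response in Daikenchuto extract after C18 and aminopropyl cleanup with 0.1% gulonolactone. Peppermint needs its own check.

1. Spike cleaned blank extract and solvent at the limit, both with protectant. Spiking after cleanup excludes preparation losses.
2. Wait the customary time, then alternate three injections of each to balance drift.
3. Subtract the unspiked signal and calculate the extract-to-solvent percentage, because ion ratios will not reveal this bias.
4. Retain solvent standards at 70–120% with relative standard deviation within 20%, provided pre-extraction spikes, which test the whole procedure, also pass against fresh standards.
5. Under 70%, replace them, since bad deliveries could pass. Try standards in blank extract or standard addition, matching standing times. Investigate all remaining outcomes.
6. Apply the same limits to independent pre-extraction spikes spanning the reporting range, since these replacements are unconfirmed for this loss.
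7. Requantify failing analytes by the verified procedure before accepting the delivery.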